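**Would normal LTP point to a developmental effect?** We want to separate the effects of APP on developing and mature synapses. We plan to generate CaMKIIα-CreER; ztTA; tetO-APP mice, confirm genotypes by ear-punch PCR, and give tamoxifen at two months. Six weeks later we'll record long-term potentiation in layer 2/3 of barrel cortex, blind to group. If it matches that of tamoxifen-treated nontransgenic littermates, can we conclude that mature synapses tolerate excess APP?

**Best answer.** Your conclusion infers that a treatment was delivered from the presence of the machinery for delivering it. Where that machinery has several consecutive stages, parts that perform well elsewhere can together deliver nothing, since one inactive stage stops everything downstream. An absent treatment then looks exactly like a harmless one.

PCR tells you that driver, converter and responder were inherited. It doesn't tell you that the cortex contains extra APP, so you might credit adult synapses with resisting a protein they never encountered.

With ztTA, that is the likelier reading. Although it has a stronger promoter than ROSA-LNL-tTA and beats it with a fluorescent reporter, it gives no detectable cortical transgene with your driver and tetO-APP. ROSA-LNL-tTA gives a little over twice endogenous APP there. The reason is unknown, and a defect confined to one colony hasn't been ruled out.

Build the cross with ROSA-LNL-tTA, and before recording, collect about four mice per group two weeks after induction. Probe for human APP with 6E10, including a known positive lysate. Then use Y188, dividing each APP/GAPDH ratio by the nontransgenic mean. A value of 1 means that there was nothing extra to tolerate. Only with a confirmed rise would normal potentiation support tolerance, and then only of that dose.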